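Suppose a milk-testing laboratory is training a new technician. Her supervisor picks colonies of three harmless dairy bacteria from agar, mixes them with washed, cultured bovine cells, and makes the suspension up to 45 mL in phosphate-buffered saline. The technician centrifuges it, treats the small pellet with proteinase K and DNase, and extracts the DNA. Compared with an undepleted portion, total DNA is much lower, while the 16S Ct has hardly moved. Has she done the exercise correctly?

The liquid in that tube is buffered saline, and that is what an experienced milk microbiologist would look at first. The bacteria came from a dairy and the host cells came from a cow, but nothing here supplies casein micelles.

Had it been raw milk, we would have stopped her at the centrifuge. Casein would pack into a clot with the cells, so she would need to bring the milk to 30 mM EDTA beforehand. Briefly treating the pellet instead tends to leave a severalfold weaker 16S signal in this kind of workflow.

Her suspension cannot form that clot, so spinning it untreated was correct, and we read the measurements in the ordinary way. Total DNA fell because bovine DNA was digested. The Ct held steady because bacterial DNA stayed protected inside intact cells until lysis. She should confirm that her blank comes up much later and that a tenfold template dilution adds about 3.3 cycles. If both hold, she has passed, and she can prepare the next suspension exactly the same way.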